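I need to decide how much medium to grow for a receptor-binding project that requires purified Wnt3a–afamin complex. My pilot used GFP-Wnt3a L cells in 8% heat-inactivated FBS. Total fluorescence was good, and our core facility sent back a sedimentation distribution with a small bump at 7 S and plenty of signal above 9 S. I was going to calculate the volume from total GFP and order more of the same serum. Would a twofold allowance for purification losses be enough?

Change the serum before choosing a volume. Inactivation at 56 °C reduces its ability to form the very complex you want. Your product is that small 7 S bump, so total GFP would badly overestimate the yield.

1. Obtain unheated serum and repeat the pilot three ways: untreated, heated, and heated with purified afamin added before culture. The loss depends on your lot and heating time, so measure it.
2. Have the core run each medium without detergent or concentration, beside medium from nonexpressing cells.
3. Integrate the solvent-corrected, background-subtracted distributions, and call the 7 S share of the area f. Confirm that afamin depletion shrinks this peak.
4. Choose unheated or supplemented serum, then calculate volume = required amount/(total Wnt3a concentration × f × purification recovery), using molar units.

Even with good serum, budget for f of only about a third, since around half the signal stays in large assemblies. With 50% recovery, you would need roughly a sixfold allowance.

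Keep the first batch for signaling work, subject to a reporter check. Those assemblies appear to be active, and Wnt-binding proteins can dissociate them.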